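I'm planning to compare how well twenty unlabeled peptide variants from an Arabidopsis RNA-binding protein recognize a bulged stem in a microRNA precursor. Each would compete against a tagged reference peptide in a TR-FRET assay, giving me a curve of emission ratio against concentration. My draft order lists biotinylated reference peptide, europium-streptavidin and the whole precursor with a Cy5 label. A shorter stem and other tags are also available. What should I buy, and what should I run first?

Buy small amounts at first, and add binding-site mutants of both partners, in labeled and unlabeled forms, plus unlabeled wild-type peptide. Your curves can describe recognition of the bulge only if the reference signal depends on it.

Strong emission doesn't establish that. In Tat-TAR TR-FRET, signal persists without the bulge when streptavidin detects either partner or when the RNA is full length. A FLAG peptide, europium anti-FLAG and a short Cy5 hairpin give less light but can be inhibited. Whether a plant pair behaves similarly is unknown, so that arrangement is worth trying beside your draft.

On the first plate, read 665/615 nm against wells lacking peptide. Replace each partner in turn with its identically labeled mutant, and look for a fall well toward background. Then check that excess unlabeled wild-type peptide lowers the signal while unlabeled mutants leave it alone.

Where a design fails, change its tag system or RNA length and recheck. Optimize concentrations and run your twenty variants only in a design that passes, whatever its brightness.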